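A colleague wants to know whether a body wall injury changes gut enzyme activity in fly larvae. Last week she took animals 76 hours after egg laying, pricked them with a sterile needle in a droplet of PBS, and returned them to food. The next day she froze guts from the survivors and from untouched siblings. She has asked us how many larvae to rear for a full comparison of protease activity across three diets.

Most people would scale up from her survivor count and suggest gentler pricking. However, puncturing these pressurized larvae in PBS regularly forces out gut and fat body even in careful hands, so survivors may carry damaged intestines.

She should make the wound under mineral oil, keep the larvae in it on ice for ten minutes, and then feed them, giving unwounded siblings the same hold. No measured yield exists for oil. She should try both media, reject animals with extruded tissue, and base her numbers on intact next-day survivors.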